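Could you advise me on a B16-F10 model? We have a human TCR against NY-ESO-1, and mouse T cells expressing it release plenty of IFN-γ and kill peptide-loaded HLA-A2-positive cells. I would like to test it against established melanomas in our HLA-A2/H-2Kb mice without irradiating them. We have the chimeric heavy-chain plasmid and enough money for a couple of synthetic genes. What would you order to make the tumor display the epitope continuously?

Most people would order a single-chain trimer with mouse β2m and either Y84A or a disulfide trap. On your heavy chain, both can be entirely unrecognized by a competent TCR.

Spend your budget on human β2m, wild-type Y84 and H74L, numbered from the mature heavy chain. Put NY-ESO-1 peptide immediately after the human β2m leader. Follow it with a cysteine-free glycine-serine linker of 15 residues, mature human β2m, another glycine-serine linker of 20 residues and the membrane-bound chimera. Make the second gene identical except for an irrelevant epitope.

This recipe rests on sparse evidence, and nobody knows which alteration is essential, so test it early. Verify your effectors on pulsed B16 carrying untethered heavy chain, inducing HLA with IFN-γ if necessary. Stain the new lines for human β2m, then compare killing and cytokines, including neat supernatant. Add a near-nonbinding receptor to detect effects of excessive antigen. If nothing responds, explore β2m species and groove changes separately. Before treating mice, confirm that the line grows like parental B16 in your strain.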